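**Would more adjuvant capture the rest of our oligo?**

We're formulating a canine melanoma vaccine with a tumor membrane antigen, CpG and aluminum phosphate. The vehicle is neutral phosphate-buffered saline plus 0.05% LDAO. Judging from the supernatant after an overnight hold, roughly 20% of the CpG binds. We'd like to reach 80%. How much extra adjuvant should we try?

**Best answer:** That 20% may not be bound. Negatively charged aluminum phosphate holds little CpG, whereas 0.05% LDAO can remove it from neutral saline, probably as a precipitate you cannot see. A vehicle control would lose it as well. Experience varies between labs, so check by running CpG alone through your hold and spin, with and without LDAO. Compare supernatant A260 using matched blanks. If the detergent tube reads lower, decrease LDAO until the two agree, keeping the antigen soluble. Confirm recovery with antigen present, then remeasure binding.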